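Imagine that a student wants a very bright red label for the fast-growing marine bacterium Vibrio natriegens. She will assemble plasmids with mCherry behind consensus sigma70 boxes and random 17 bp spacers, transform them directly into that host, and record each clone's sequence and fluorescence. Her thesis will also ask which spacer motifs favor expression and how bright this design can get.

**Why isn't comparing bright and dim clones enough?**

It misses any bias they share. In E. coli, with mVenus on p15A, this design gives mostly clones with the extended −10 motif, enriched in both groups, although chance predicts about one in sixteen. Whether that extends to her host and reporter isn't established, so she must check.

**How does she check?**

She clones the same pool without promoter boxes, and a library with 15 bp spacers, beside her own. With DNA amounts and competent cells matched, she compares colony yields. She then sequences clones from each and compares motif frequencies, position by position, across libraries and with chance. Weakening translation is no substitute for this.

**What should the thesis conclude?**

Matching yields and composition permit the normal analysis. Promoterless skew points to synthesis or cloning bias, while low yield alone calls for another assembly. If only her near-optimal library is skewed, she should call it selected, avoid equating enrichment with strength, and present her brightest clone as a lower bound on what is possible.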